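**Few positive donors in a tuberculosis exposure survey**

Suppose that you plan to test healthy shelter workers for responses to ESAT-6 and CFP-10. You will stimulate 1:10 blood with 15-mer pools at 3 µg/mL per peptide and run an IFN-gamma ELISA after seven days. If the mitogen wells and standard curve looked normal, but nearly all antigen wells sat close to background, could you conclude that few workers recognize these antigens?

The telling detail is the pairing of peptide pools with a seven-day whole blood culture. Under those conditions, most healthy exposed adults make little or no IFN-gamma, even with pools that work in overnight ELISpot. Normal mitogen wells and standards don't rule this out, so don't classify the workers from these readings.

Repeat the cultures with recombinant ESAT-6 and CFP-10, each at 5 µg/mL in 1 mL of 1:10 blood. Expect far higher concentrations and about two to three times as many positives. Add an irrelevant protein with matching preparation and similar endotoxin, as the gain may not all be specific, and take your cutoff from unexposed donors.

Experience differs among labs, so before recalling everyone, run both formats on a few known responders and unexposed volunteers and verify the pools overnight. Resolve any reactivity in the negative controls.

If protein is unavailable, move the pools to overnight ELISpot on isolated mononuclear cells, at 3 µg/mL per peptide. Otherwise, retest the workers with protein.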